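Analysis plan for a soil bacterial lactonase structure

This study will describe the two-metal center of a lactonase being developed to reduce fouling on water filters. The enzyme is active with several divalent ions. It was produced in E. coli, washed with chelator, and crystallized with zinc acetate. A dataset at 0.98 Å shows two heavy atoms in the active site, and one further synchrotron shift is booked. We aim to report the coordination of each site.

Such sites are first filled inside the expression host, whose manganese may survive chelation and refine convincingly as zinc. We will therefore identify each metal before final refinement. We will record fluorescence from a back-soaked crystal (Mn, 5.90 keV; Zn, 8.64 keV), then collect anomalous data from it at 0.98 and 1.305 Å, straddling the zinc edge. In maps cut to equal resolution, zinc peaks should drop to about one fifth at the longer wavelength, whereas manganese peaks should grow about 1.6-fold. Because neighboring metals also give growing peaks, fluorescence will name the element.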